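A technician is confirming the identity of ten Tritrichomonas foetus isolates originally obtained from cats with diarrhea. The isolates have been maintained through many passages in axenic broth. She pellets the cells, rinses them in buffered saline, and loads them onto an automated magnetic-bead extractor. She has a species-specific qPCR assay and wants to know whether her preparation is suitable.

**What is the usual approach, and when does it fail?**
The usual approach is direct extraction followed by PCR. With cat feces, it can carry over inhibitors and hide positives, which washing in 2:1 chloroform:methanol before lysis can help prevent.

**Does that flaw apply here?**
It does not. These are rinsed cells from long-established cultures, so no fecal material remains to wash out.

**How should she proceed?**
She should run the kit unchanged, include an extraction blank and positive and no-template controls, and interpret the amplification normally.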